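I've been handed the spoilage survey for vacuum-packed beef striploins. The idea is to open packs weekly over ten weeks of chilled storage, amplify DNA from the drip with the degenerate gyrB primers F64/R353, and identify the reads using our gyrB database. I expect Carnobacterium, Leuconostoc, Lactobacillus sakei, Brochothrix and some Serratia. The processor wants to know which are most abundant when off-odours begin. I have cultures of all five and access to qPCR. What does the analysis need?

Four of my five expected organisms are Firmicutes, in which parE is so like gyrB that these primers amplify both. For Carnobacterium, Leuconostoc and Brochothrix, parE is the main product. Our database would leave a large block of reads unassigned, and binning them would cut Carnobacterium roughly three- to twentyfold, L. sakei only modestly and Serratia not at all. I could easily name the wrong dominant organism.

So the first job, before any reads are thrown out, is to build a reference set containing both genes, labelled by gene and species, and assign everything against it.

Next I'll work out parE / (gyrB + parE) for each species. I expect that fraction to vary a lot between species but hold fairly steady from pack to pack. If it were negligible for all of them, gyrB would suffice, but that is unlikely with this flora.

Otherwise, each species' abundance will be its gyrB plus parE reads over all reads of both genes in that sample. I won't halve the species that give two products. Serratia simply contributes its gyrB count.

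That should capture the broad Firmicutes trend, but having more reads doesn't prove that the proportions are truer. I'll make a mock of known composition from the five cultures and compare it with both the summed and the gyrB-only profiles. For a few packs I'll also run species-specific qPCR, multiplying the sequencing proportions by total bacterial load to put them on the same scale.

I need to look at the species one by one. Even after summing, Leuconostoc can be severalfold low and Brochothrix more than tenfold low. Anything still severalfold from the controls gets reported as unreliable, and a change of primers or PCR conditions means redoing the fractions and the controls.

The processor's ranking will come from the summed counts, unless the controls fit gyrB alone better.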